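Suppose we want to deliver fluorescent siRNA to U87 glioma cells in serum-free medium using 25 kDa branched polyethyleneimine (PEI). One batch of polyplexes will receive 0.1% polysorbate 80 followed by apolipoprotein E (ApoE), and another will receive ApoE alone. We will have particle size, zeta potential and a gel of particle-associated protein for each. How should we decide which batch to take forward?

Work out what produces each reading. Size and charge come from particles sitting in buffer. The gel band comes from ApoE recovered with them. No cell contributes to these signals, so they can rank delivery only if cell entry follows them.

Here it does not. The polysorbate batch gives the stronger band and nearly normal size and charge, yet its uptake falls to that of free siRNA. Polysorbate blocks PEI polyplex uptake even without ApoE, which makes the surfactant responsible, although the mechanism is unknown.

It follows that you should omit the surfactant and measure in cells. Combine PEI and siRNA at an amine-to-phosphate ratio of 7 in 10 mM HEPES, pH 7.2. After 30 minutes, add ApoE to 12.5 µg/mL for one hour at room temperature. Apply 50 pmol siRNA per well of a 24-well plate for 24 hours, then quench with trypan blue and run flow cytometry.

Free siRNA defines failure, and uncoated polyplexes define the level to beat. Because entry does not guarantee silencing, also measure knockdown against scrambled siRNA. Expect roughly 15% more uptake but no clear knockdown with PEI. Advance the directly coated batch only if it wins on the outcome you need.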